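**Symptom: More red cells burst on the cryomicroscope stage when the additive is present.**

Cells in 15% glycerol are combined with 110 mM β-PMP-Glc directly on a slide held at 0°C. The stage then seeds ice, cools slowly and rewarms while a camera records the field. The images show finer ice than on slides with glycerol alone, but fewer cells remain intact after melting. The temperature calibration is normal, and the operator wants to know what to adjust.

Mix the cells and additive in a tube at room temperature, and let 5–10 minutes pass before they touch the cold stage. Prepare a fresh mixture for every run, since a shared tube will age beyond the useful interval.

Mixing on a cold slide removes the warm contact this compound needs. In slowly frozen suspensions, that omission changes a benefit into a deficit of around 10–20 percentage points against glycerol alone. Pausing the stage at 0°C is no substitute, and fine ice does not prove that cells are protected. Additive remaining outside the cells might impose osmotic stress, but the cause is unknown.

Avoid diluting the additive as a first remedy. At half strength it can still leave fewer survivors than the control, so explore higher and lower doses after settling the timing.

The interval is not established for thin films. Verify it with warm and cold waits of 0, 5, 10 and 30 minutes, running a glycerol slide for each. Keep the cooling program fixed and judge by the fraction of cells intact after melting.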